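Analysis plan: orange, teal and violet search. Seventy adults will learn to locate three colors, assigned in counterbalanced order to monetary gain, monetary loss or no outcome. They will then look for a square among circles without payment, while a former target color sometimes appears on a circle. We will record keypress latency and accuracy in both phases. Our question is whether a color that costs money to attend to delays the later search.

Fining misses more heavily than hits would reward finding the loss color, so all errors and timeouts will score zero. Loss hits will pay −10¢ (80%) or +10¢ (20%), gain hits the reverse, and neutral hits nothing. We expect responding largely to persist. To equalize learning opportunities, each trial will use the color with the fewest hits, with ties randomized.

After confirming gain capture, we will contrast loss with gain and neutral. Participants who cite color when explaining their earnings will count as aware, and loss capture concentrated among them will suggest intentional withholding.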